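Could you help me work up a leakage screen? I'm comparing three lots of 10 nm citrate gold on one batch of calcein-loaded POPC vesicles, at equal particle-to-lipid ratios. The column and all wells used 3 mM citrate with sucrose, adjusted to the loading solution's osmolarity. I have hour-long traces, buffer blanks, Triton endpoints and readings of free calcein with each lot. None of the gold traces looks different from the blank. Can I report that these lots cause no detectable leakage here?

Most people would subtract the blank and normalise to the Triton signal, and that is the right analysis for your plate. Attribution gets harder when calcein is balanced with around 100 mM NaCl, because gold and salt together can release dye while the salt-only blank stays flat. Your vesicles were purified and measured in buffered sucrose, so that joint effect is not in play and you need no additional medium.

Start with the free-calcein readings to confirm that quenching is not hiding a rise. Next, calculate percentage release for every well as 100 × (F − Fblank)/(FTriton − Fblank), using the blank from the same time point. Plot the curves by lot, and give the one-hour values with their uncertainty. Triton should produce a large increase, confirming that there was trapped dye available to escape.

If the values lie within the scatter of the blanks, report no detectable leakage over one hour, stating the dose and medium. Keep the wording about leakage, since particles can sit on a membrane and bend it while it stays sealed.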